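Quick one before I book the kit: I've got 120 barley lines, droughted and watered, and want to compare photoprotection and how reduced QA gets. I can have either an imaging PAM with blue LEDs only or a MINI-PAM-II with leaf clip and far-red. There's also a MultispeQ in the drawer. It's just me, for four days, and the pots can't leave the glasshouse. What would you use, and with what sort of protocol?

I'd use the MultispeQ. It has far-red and gives qL (1 − qL estimates QA reduction), NPQt and ΦPSII in under a minute without dark adaptation. The imager can't measure Fo′.

Test it beforehand, then measure one replicate of all 240 combinations daily, roughly 09:30–15:00. Randomise lines, keeping droughted and watered pairs together. Clamp the youngest fully expanded leaf mid-blade without shading it, masking the aperture and recalibrating for narrow leaves. Include PAR, time and day in the analysis, and weigh pots to track drought.

Book the MINI-PAM-II as backup, and for predawn Fv/Fm and conventional NPQ (ten minutes at about 1,000 µmol) on a few extreme lines on day four. NPQt assumes an Fv/Fm of 0.83, so it lumps photoinhibition in with photoprotection.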